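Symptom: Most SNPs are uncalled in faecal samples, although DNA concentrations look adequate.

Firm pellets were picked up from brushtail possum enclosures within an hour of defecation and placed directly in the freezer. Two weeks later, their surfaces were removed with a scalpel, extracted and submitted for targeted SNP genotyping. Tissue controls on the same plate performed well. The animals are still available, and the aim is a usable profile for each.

Likely cause: Shaving frozen pellets can cost more than half the loci, however fresh the material was. Concentration readings conceal the problem because they include bacterial and dietary DNA.

Remedy: Collect again, and move the surface cells into buffer before freezing.

1. Load wide tubes with the kit's initial volume of lysis buffer, which is 800 µL of CD1 for PowerFecal Pro.
2. Add one fresh pellet at the enclosure and shake to rinse its whole surface, keeping it intact. Simply leaving it to soak will do little.
3. Lift out the pellet and freeze the liquid at −20°C without delay.
4. Keep it frozen, and feed it directly into the extraction within a month.

Verification: Aim for a proportion of uncalled loci approaching that of the tissue controls. Look at the poorest samples as well as the average, and confirm that duplicate pellets give matching genotypes. The supporting evidence is confined to koalas, so try a few possums first and use them to fix the duration and force of shaking.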